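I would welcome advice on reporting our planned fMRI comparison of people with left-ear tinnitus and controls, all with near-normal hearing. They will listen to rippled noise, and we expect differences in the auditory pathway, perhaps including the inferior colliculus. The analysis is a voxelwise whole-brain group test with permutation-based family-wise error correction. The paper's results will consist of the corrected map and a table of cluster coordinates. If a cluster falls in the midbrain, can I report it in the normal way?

Yes, you can. Colliculus findings in one-sided tinnitus need extra work when each person's response is summarised from a region. Someone then has to choose a boundary and decide which voxels inside it count, and a patient excess seen with hand tracings and per-condition voxels can lose significance with a template and a fixed set. In that kind of analysis you would vary the two choices one at a time.

Your results are a whole-brain map and its coordinates. No colliculus boundary or top-voxel rule enters the test, so drawing a second set of outlines would leave every number in the paper as it was.

Set the contrast and cluster-forming threshold in advance, inspect motion and brainstem alignment as you normally would, and run the permutations. For each surviving cluster, give its extent, peak coordinates, corrected p-value and direction of effect, and describe its location against the group's anatomy. Go ahead with the analysis as planned, and list any midbrain cluster in the table with the others.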